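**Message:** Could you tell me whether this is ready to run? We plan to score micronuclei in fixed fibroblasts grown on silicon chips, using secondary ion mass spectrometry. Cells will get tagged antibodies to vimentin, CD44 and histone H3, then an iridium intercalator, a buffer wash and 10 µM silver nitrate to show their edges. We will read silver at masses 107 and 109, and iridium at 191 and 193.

**Reply:** Most people would ask about spillover between the counterstains, but your masses are more than eighty units apart.

What holds me back is that two staining solutions will be used on the same cells. Telling their signals apart says nothing about how they behave on contact. When stains precipitate together, the instrument faithfully reports both in places where neither marks anything biological.

Your assay is especially exposed, since a micronucleus is scored as a small spot of DNA stain beside the nucleus. An iridium-bearing speck could qualify, and you would overestimate chromosome damage.

In paraffin sections, following the iridium intercalator with silver nitrate can create flakes that contain both metals, even at your concentration. We don't know the cause, so I can only suspect that whole cells on silicon will do likewise.

I would run it once you have removed the silver. Finish the iridium stain with a five-minute wash in Tris-buffered saline, a brief dip in doubly distilled water and overnight drying. For cell edges, average the scaled vimentin and CD44 images, and check candidate micronuclei against histone H3. If you cannot manage without silver, first stain spare chips with iridium only, silver only and both, rinsing with water before silver. Proceed only if the doubly stained chip has no flakes and an unchanged nuclear pattern.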